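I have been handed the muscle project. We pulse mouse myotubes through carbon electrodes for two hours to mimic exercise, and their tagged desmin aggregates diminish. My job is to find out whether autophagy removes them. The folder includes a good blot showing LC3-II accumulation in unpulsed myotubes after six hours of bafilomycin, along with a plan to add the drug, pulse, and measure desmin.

That blot tells me the drug works in quiet myotubes, but my conclusion will rest on pulsed ones. Current can bring LC3-II back almost to vehicle levels with bafilomycin still present. If desmin then disappeared, I might reject autophagy without ever having blocked it. The evidence is thin and comes from neural cells, so I need to check muscle myself.

I will give desmin-expressing myotubes vehicle or drug, each with and without pulses. Empty-vector wells would help too, since overexpression can alter the response. Pulsing will occupy hours four to six of drug exposure, with no medium change. I must have lysis buffer ready when the current stops, since waiting could let LC3-II recover and hide the problem.

After normalizing to loading, I will confirm the drug's LC3-II increase over vehicle in sham wells, then divide the corresponding increase in pulsed wells by it. A value around one lets me interpret desmin. A value clearly lower, given replicate scatter, leaves autophagy open and sends me to check viability and lysosomal acidity.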